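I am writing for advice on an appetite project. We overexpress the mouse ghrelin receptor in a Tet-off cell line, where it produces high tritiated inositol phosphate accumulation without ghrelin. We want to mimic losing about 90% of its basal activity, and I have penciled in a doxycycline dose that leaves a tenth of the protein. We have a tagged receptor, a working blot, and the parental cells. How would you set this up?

Your counts arise when spontaneously active receptors stimulate Gq and phospholipase C, which cleaves a finite pool of labeled lipid. If a little receptor nearly saturates any of these stages, most of the protein adds little signal. Your chosen dose could therefore leave around half the activity, about five times your target.

That estimate comes from limited evidence on another strongly constitutive receptor, US28, and the mechanism is inferred. Your receptor may behave more proportionally, so choose the dose from a measured curve.

1. Treat cells with zero and 1–1000 pg/ml doxycycline, filling in doses wherever expression changes sharply. Include several that leave well under a tenth of the protein.
2. Blot matched wells at several exposures beside a lysate dilution series. Record the detection limit and the remaining protein fraction, R. This measures total receptor, which may differ from surface receptor.
3. Normalize each well's inositol phosphate counts to its total incorporated label.
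4. Use receptor-negative parental cells as background. Maximally repressed cells may still signal through leaky expression, and subtracting them would hide real activity.
5. Work out S = (treated − parental)/(untreated − parental), and graph S against R.
6. Fit S = R(1 + K)/(R + K), with K being the relative expression that gives half the plateau. If K were 0.1, reaching S = 0.1 would require removing about 99% of the receptor. The equation may understate activity that far down, so test the selected dose directly.
7. Check that a coupling-defective receptor gives background readings, and vary the time in lithium chloride to learn whether substrate depletion is flattening your highest values.

Do not label any condition inactive just because its band has vanished. For a true zero, use cells that lack the receptor gene.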